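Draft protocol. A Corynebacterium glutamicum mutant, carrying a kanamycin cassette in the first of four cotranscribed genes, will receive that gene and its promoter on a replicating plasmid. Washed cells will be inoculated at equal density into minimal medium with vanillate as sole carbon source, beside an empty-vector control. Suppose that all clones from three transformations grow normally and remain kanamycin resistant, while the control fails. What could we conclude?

Comments. Nutrient carry-over is the familiar concern, but washing the cells deals with it.

Notice that only the test plasmid resembles the chromosome. When a treatment can recombine with its target and the control cannot, their difference includes whatever that recombination restores, however reproducible it is. A single crossover after your cassette could reactivate three silenced genes and leave kanamycin resistance intact. The proposed result would implicate the operon, but crediting the first gene could overlook the one that vanillate use really requires.

A plasmid that replicates and carries just one gene can still restore the genes downstream, in every independent clone. Recombination is the suggested cause, and whether this occurs in your strain needs testing. Before naming the gene, extend the protocol as follows.

1. Take RNA from wild type, mutant, vector control and complemented clones during the vanillate assay, and measure genes absent from the plasmid by RT-qPCR.
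2. Check complemented clones for vector-to-chromosome junctions, and for repair using primers beyond the cloned region.
3. If downstream genes stay silent, conclude that the first gene suffices for rescue. Otherwise, supply only the downstream genes to the mutant, verify their expression, and retest growth.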